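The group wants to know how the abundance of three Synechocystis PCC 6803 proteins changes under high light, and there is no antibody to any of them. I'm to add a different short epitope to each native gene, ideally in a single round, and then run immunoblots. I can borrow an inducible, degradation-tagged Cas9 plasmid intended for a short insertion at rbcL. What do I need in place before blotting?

My blots depend on every gene copy carrying its epitope. The borrowed Cas9 suffices for one short rbcL insertion, but aimed at three sites it rarely edits any, likely because the degradation tag leaves too little enzyme after induction.

I'll switch to untagged Cas9 behind Ptrc, its full leader and riboswitch B, select without inducer, then plate fresh colonies on 0.25 mM theophylline. Complete triples will still be uncommon, and the amount of killing won't identify them. After 10–14 days I'll screen green colonies by PCR, and blot only strains that have lost all three wild-type alleles.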